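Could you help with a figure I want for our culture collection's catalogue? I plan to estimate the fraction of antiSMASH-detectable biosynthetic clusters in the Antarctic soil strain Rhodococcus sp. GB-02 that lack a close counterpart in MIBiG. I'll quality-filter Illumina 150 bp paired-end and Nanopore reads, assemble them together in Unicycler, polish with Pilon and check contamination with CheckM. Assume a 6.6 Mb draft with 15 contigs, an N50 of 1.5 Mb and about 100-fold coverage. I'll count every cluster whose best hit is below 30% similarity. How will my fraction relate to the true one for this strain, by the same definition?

Your fraction should closely match the true one, probably exactly or to within about one cluster.

Contig breaks could truncate a known cluster and push its similarity below 30%, but this assembly offers few opportunities. As a rough estimate, a Rhodococcus has 15–20 clusters averaging 40 kb, covering about a tenth of the genome. With around 15 breaks, only one or two would fall in clusters by chance. Breaks favour repeats, including those in large peptide synthetase genes, but Nanopore reads span most of these. To change your count appreciably, a broken cluster would also need to have a real match and lose enough genes to cross the threshold, or be counted twice. At 100-fold coverage with polishing, missing sequence and base errors should contribute little.

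Report the count alongside the percentage, since each cluster is worth roughly five to seven points. A suitable catalogue entry is "X of Y predicted clusters (Z%) have less than 30% similarity to their best MIBiG match", followed by the antiSMASH and MIBiG versions.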